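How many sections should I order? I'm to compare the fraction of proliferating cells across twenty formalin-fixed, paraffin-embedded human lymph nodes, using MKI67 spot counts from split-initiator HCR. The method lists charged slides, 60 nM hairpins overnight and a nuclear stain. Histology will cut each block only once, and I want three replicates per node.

Sixty would assume that the chemistry is settled, yet it leaves a rich supply of amplifier on the tissue for hours. Any target-independent signal from that surplus would recur in every replicate, so averaging wouldn't remove it.

Here, spare hairpins probably stick or self-polymerize, and resting cells could be scored as cycling. I might spend every section on consistently inflated fractions.

I need material for tuning hairpin concentration first. Overnight at 6 nM reportedly cuts nonspecific signal while leaving countable spots, though support is thin. I'll order seven extra adjacent sections from one block: 6, 20 and 60 nM, each with and without probes, plus one without hairpins. That makes 67, before each batch's controls. The pilot gets 12 to 16 hours of amplification, and the cohort gets the lowest concentration that preserves detection in germinal centres.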